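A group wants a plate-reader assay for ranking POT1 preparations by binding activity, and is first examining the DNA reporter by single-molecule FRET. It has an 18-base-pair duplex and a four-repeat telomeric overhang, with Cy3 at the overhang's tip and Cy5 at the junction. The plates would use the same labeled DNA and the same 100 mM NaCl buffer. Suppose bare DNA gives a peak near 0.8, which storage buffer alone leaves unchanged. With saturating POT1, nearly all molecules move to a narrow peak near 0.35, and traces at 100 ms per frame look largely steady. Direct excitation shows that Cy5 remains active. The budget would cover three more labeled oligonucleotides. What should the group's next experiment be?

The reporter moves from about 0.8 to 0.35 with POT1, and storage buffer does nothing. That fits a folded overhang being opened and extended by protein. For a Förster radius near 5.5 nm, it corresponds to the dyes moving from roughly 4.4 to 6.1 nm apart, which is reasonable for 24 nucleotides carrying two POT1 molecules.

Could the change be misleading? Cy5 remains active, so acceptor bleaching is not the explanation. Protein near Cy3 can brighten it, but even doubling the donor signal alone would lower an apparent 0.8 only to about 0.67. Any such contribution would also still report binding. Moving the dyes would refine the structural interpretation, but ranking preparations doesn't require that.

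The steady traces could conceal motion faster than 100 ms, yet a plate reader averages over that motion anyway. Slow quadruplex opening matters more, because POT1 must capture exposed DNA. In sodium I expect opening over seconds to minutes, so a half-hour incubation should suffice. The plates use the same salt and construct, and nearly all molecules respond, so I see little reason to fear a large inert fraction.

What changes in a plate is the amount of DNA. At 50 nM in 100 µL, there are 5 pmol of reporter, enough for a comfortable signal and able to take up about 10 pmol of POT1. If affinity is in the low nanomolar range, most added active protein will bind until the sites fill. The amount of each preparation needed to reach the plateau should then reflect its active fraction, which is a useful basis for ranking. Losses to the walls should be modest in low-binding plates.

I would next run a pilot plate titration with the existing reporter at 50 nM, taking the preparation already tested from zero to about 500 nM and measuring the acceptor-to-donor ratio. I would read at 30 and 60 minutes to check equilibration, and include an independently prepared half-strength sample, which should need twice the volume for the same response. The oligonucleotide money can stay unspent. I am fairly confident this will give a workable assay without redesigning the DNA.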